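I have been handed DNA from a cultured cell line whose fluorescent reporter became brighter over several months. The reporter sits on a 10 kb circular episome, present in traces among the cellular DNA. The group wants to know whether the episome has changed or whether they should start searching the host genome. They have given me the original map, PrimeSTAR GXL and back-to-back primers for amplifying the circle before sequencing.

A hasty "episome unchanged" could misdirect them, because those primers overwrite about 50 bases. I need an inward-facing, nonoverlapping pair with 5′ ends about 130 bp apart. My instinct says the short product will take over, but GXL also makes the whole circle plus 130 bp, with each primer site repeated internally. I'll purify and sequence that long band, calling each site from reads extending past its primer's 5′ end. Variant recovery there rests on geometry and lacks a direct test, so I'll confirm mixed calls independently.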